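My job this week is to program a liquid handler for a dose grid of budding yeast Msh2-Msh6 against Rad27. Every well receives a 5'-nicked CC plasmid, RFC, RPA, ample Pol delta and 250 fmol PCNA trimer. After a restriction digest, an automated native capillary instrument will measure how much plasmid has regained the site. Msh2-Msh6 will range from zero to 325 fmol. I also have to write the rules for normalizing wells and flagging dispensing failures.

A hasty script would reject the high Msh2-Msh6, zero Rad27 wells as failed dispenses, then subtract the polymerase-only well from everything and understate repair. Both errors assume that the background stays constant.

That background comes from Pol delta displacing the nicked strand. Msh2-Msh6 inhibits it by interacting with PCNA, whether or not it can bind the mispair. I will label each row with moles of Msh2-Msh6 per mole of PCNA trimer. I expect partial loss around 0.4 to 0.8 and almost no product at my top ratio, 325/250 = 1.3. Rad27 should then bring the yield back, so I will include a dose near 5 pmol per 10 µL. Those ratios may shift under my conditions.

Each row will be compared with its own zero-nuclease well. To distinguish suppression from bad pipetting, I will duplicate the blankest well with excess PCNA and look for returning signal.

The integration windows must separate the slower, flap-bearing displacement fragment from mature product, which I will verify on a gel. Rad27 alone can also yield normal sizes, so those peaks cannot prove mismatch-directed repair.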